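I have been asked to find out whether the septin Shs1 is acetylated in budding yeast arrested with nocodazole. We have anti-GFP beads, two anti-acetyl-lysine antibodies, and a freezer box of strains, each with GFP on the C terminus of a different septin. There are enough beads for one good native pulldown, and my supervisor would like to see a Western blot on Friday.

My first instinct is to thaw Shs1-GFP, but C-terminal GFP can greatly reduce the very acetylation I want to detect. I could get plenty of protein from healthy cells and still report a false negative. Even a 3 kDa HA tag appears to interfere, although poor recovery may contribute there.

Septins form a stable complex, so my one preparation will come from Cdc11-GFP cells, where Shs1 comes along untagged.

I will wash in 300 mM sodium acetate with 0.5% NP-40, which the complex tolerates, and divide the eluate between a silver stain and two blots. A 7.5% gel should separate Shs1 from Cdc3, and the stain will show whether it has. Each blot gets a different acetyl-lysine antibody, since they recognize different sites.

The number I want is the acetyl signal at native Shs1 divided by the amount of Shs1 recovered. A blank Cdc11-GFP band would settle nothing. Before calling the answer final, I will have the stained Shs1 band identified by mass spectrometry.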